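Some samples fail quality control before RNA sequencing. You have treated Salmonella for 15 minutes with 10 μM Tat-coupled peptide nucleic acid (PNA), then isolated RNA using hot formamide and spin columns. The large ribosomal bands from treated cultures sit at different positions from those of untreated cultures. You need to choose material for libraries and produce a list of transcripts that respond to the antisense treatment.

**Likely cause.** Hot formamide extraction of Tat-PNA-treated cells can change how 23S and 16S migrate, even after cleanup. Hold the libraries, because a preparation effect confined to treated samples could be confounded with regulation. Normal RNA from free Tat, KFF-PNA or RXR-PNA cultures does not exclude this problem.

**Remedy.** Repeat the harvest and test the lysis directly.

1. Set up untreated, free peptide, scrambled conjugate and targeting conjugate cultures for every carrier you will sequence. Allow roughly five million cells per extraction.
2. Divide each culture. Process half by your formamide procedure, using the cleanup below, and take the other half through all the following steps.
3. Add RNAprotect Bacteria and leave for 10 minutes. Centrifuge for 20 minutes at 4°C and about 21,000 × g.
4. Take up the pellet in pH 8.0 TE containing lysozyme at 0.5 mg/mL. Give it five minutes at room temperature, with three brief vortexes.
5. Add 3.5 volumes of RLT buffer, then absolute ethanol at 1.5 times the combined volume, reaching 60%. Purify on miRNeasy columns.
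6. Separate equal amounts, between 60 and 100 ng, on a 6% polyacrylamide gel with 7 M urea. Stain with SYBR Gold.

**Decision.** If both conjugates shift the bands with formamide and neither does with lysozyme, the shift is no evidence of antisense damage. Build all libraries, including controls, from lysozyme preparations. If it persists with both methods, investigate further before sequencing.

**Cautions.** Avoid casually substituting TRIzol, which can under-recover RNAs over 1,000 nucleotides, or 35% ethanol RNeasy cleanup, which can lose those of 100–200 nucleotides. Conjugate samples may show a smear below 100 nucleotides. Its identity is unknown, and it alone does not prove degradation. Support for this procedure is limited to one strain at about a million cells per mL, so let your own gel decide.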